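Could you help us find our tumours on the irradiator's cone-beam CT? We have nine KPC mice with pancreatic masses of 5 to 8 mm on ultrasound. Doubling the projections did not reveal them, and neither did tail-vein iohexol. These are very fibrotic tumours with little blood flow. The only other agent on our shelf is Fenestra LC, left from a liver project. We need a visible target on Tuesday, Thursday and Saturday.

Give the Fenestra LC intravenously on Monday, starting from the supplier's dose. Although sold for liver imaging, it builds up slowly in KPC tumours despite their stroma. Iohexol clears within minutes, so its failure does not predict this, and extra projections cannot separate tissues that attenuate alike.

Wait about 24 hours, since a scan at one hour mainly shows vessels. On Tuesday, try 60 kV, 0.8 mA and 1440 projections, allowing roughly 6 cGy per scan. Look for a blotchy mass whose brightest parts rival liver and whose dimmest resemble kidney. Tell it from liver and spleen by shape and position, and include the dim parts in your outline.

On Thursday and Saturday, look before reinjecting. A single dose can last six days or more, by which time the border is brightest.

Support for this is qualitative and limited, so match your first few outlines to ultrasound. If enhancement is inadequate, inject 250 µl of iohexol intraperitoneally eight minutes before each scan, and use ultrasound to identify the outlined mass.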